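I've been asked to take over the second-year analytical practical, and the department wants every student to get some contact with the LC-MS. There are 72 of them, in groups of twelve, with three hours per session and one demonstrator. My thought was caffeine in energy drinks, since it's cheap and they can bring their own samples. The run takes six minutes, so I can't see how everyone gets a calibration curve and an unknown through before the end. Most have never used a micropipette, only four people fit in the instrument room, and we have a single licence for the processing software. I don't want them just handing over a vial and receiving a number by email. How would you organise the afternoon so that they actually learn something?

Keep the caffeine, but share one calibration and give everyone their own unknown. Five standards, a blank, a QC and twelve drinks take about two hours.

- Spend 30 minutes on a briefing and pipetting practice, weighing water, while technician-made standards run.
- Allow 30 minutes to degas, filter and dilute drinks 1,000-fold in two steps, giving roughly 0.3 µg/mL against standards spanning 0.05 to 1 µg/mL.
- Rotate three teams of four through 30-minute stations: loading their vials with the demonstrator, plotting the calibration in a spreadsheet, and interpreting printed spectra.
- Use the last 30 minutes to integrate peaks on a projector, using your one licence, and compare results with the labels.

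Have students predict their peak area beforehand, and keep a spare dataset for the day the instrument fails.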